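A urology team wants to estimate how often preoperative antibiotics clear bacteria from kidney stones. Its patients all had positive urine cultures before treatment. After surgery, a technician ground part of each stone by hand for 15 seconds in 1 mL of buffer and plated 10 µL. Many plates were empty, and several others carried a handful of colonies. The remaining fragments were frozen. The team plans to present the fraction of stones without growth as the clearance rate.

Question 1. Does an empty plate establish clearance?

Answer: No. The stone may never have been colonized, or its survivors may have gone undetected. One colony corresponds to 100 colony-forming units per mL, and the sparse plates show that some stones lie near this limit. Cells retained in coarse particles can make such stones look negative, inflating the apparent success of treatment.

Question 2. What should the team do before calculating anything?

Answer: It should reculture weighed fragments after bead beating, which appears to release more organisms than it destroys. Each goes into a reinforced tube with metal beads and 1 mL of sterile buffer for one 15-second cycle at about 8,000 rpm. The team should plate 10 µL each on blood and MacConkey agar, incubate for 48–72 hours at 37°C in 5% carbon dioxide, and check new isolates against blanks and the earlier urine cultures.

Question 3. What can it then report?

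Answer: It can report the fraction with no detectable growth. Brief grinding may overlook about a quarter of positives, but that estimate is too uncertain to use as a correction. Anaerobes and some fastidious organisms remain undetected.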